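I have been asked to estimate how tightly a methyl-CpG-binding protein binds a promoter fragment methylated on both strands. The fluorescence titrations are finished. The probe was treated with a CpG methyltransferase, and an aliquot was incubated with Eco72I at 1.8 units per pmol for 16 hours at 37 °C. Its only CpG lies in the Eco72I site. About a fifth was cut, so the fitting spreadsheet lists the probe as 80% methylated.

Before fitting anything, I need to know what that surviving 80% contains. At this dose and time, Eco72I cuts all unmethylated DNA and spares nearly all fully methylated DNA, but cuts very roughly half of the molecules methylated on just one strand, whichever strand it is. A methyl beside the cleaved bond does not guarantee protection, and neither does a modest enzyme excess.

The cut fraction is therefore about C = N + hH, where N is the unmethylated fraction, H the hemimethylated fraction and h the share of hemimethylated DNA cut. With C = 0.2 and h near 0.5, incomplete methylation lies between 20% and 40%. My probe could be only 60% fully methylated, with the remainder binding at its own affinity.

That value of h rests on thin evidence, so I will anneal synthetic unmethylated, top-methylated, bottom-methylated and fully methylated probes and digest them beside this batch. Then I will fit across the range from C to C/h. If the affinity shifts appreciably, I will repeat the titration with the synthetic, fully methylated probe.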